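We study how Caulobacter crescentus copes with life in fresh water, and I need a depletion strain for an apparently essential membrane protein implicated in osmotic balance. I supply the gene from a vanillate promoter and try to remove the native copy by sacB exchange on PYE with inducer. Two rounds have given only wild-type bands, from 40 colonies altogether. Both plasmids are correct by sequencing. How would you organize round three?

Run it in M2G and PYE side by side, keeping each arm in its own medium, with inducer, from electroporation recovery to the final patches. Extra picking is unlikely to help if your mutants die before forming colonies. PYE has low osmolarity, and it can block construction of OpgH depletion strains even though the completed strains thrive there when induced. Whether your gene behaves likewise is unknown, which is what the paired attempt checks. Wait up to five days for M2G colonies and genotype two dozen per arm. If both come up empty, reexamine complementation.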